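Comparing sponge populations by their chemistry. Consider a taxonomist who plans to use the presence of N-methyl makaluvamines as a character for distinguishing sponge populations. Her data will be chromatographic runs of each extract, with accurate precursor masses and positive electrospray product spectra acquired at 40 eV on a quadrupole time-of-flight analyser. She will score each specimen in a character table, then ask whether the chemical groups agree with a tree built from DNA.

The comparison depends chiefly on what earns a score of "present". Loss of a methyl radical seems a natural criterion, since N-methyl makaluvamines show it. Yet in this type of acquisition makaluvamine I loses •CH₃ (15.0235 Da) and CH₄ (16.0313 Da) while lacking any methyl group. Rearrangement of the ring core is the probable explanation, though the route is unresolved. Scoring by these losses can make chemically different populations look alike.

Begin by calibrating the spectrometer and determining its mass bias with known compounds. Acquire makaluvamine I and an N-methyl counterpart, such as makaluvamine A, exactly as the extracts will be acquired.

Next, examine the products of I at m/z 188.082. Methyl and methane losses give 173.058 and 172.051. Losses of NH and •NH₂ would give 173.071 and 172.063, so mass error must be well below the roughly 0.012 Da separating the alternatives.

Then interpret the pair. If I loses either carbon-containing unit, exclude these losses from the scoring criteria. If methyl leaves A alone, it provides support at those settings but still requires independent confirmation. If it leaves neither standard, it tells you nothing.

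Now identify the extract peaks by combining precursor formula with a reference-spectrum match. Protonated I is calculated at 188.0818, while methylated A and C are 14.0157 Da heavier, at 202.0975. Retain methyl-loss peaks when matching whole spectra to standards run under the same conditions. For an unmatched homologue, establish the position of the extra carbon by NMR, or obtain a standard and match its retention time and spectrum.

Finally, fill in the table. Score "present" for a specimen with an identified N-methyl compound, and "not detected" when its makaluvamines are all identified as lacking that group. Where the case rests on methyl loss alone, enter missing data, and compare that table with the DNA tree.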